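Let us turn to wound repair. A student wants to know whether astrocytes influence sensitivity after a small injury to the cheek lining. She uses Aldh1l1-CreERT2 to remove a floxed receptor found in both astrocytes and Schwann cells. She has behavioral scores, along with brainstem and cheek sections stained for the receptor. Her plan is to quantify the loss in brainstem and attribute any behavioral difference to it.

Before she does, ask where else the gene was deleted. We call this an astrocyte line, yet Schwann cells in the tongue can contain Aldh1l1, and the driver can reduce a floxed protein in tongue nerves. Her deletion might therefore extend right to the wound.

I say might because that knowledge rests on a single protein, and the marker overlap comes from tumor-bearing tissue. Injured cheek needs its own test.

So she stains injured cheek for Aldh1l1 together with S100. Ideally, she also counts how many SOX10-positive nerve cells switch on a Cre reporter. Next she traces nerves in a separate marker channel, since tracing by receptor would skip the most depleted bundles. She measures glial receptor intensity above background, averages within each mouse, and compares with Cre-negative littermates that also received tamoxifen.

What can she then say about behavior? Astrocytes, ganglionic glia and Schwann cells are all candidates, and even liver expresses Aldh1l1. To single out astrocytes, she needs a second driver or a local brainstem manipulation.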